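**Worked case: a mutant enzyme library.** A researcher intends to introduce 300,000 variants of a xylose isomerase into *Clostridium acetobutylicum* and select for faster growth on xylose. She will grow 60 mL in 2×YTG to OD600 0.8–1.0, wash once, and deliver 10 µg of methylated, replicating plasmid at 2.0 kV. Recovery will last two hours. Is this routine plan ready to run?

**Analysis.** The plan sends a diverse population through a single entry step, with recipients taken well into their growth. Whatever fails to enter is lost to all later selection, and a culture that offers plenty of cells may offer few receptive ones.

At roughly 2 × 10³ transformants/µg, which is all this method may deliver, she would sample under a tenth of her variants. The selection could still produce a winner, with no sign that better enzymes had been left out.

**Revision.** She should harvest at OD600 0.2–0.25, and obtain enough cells by growing 320 mL. The pellets are washed twice in ice-cold anaerobic buffer (270 mM sucrose, 10 mM sodium phosphate, pH 7.4) and resuspended in 1.6 mL, with DMSO then added to 10%. Recovery is extended to at least four hours.

Yields can then exceed 10⁶/µg. Cell age is the suggested reason, but the contribution of each change is unknown, and the improvement is inconsistent across laboratories. She should first test one aliquot with empty vector, dividing colonies by the product of micrograms used and fraction plated, and allow a generous margin because cells divide during recovery.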